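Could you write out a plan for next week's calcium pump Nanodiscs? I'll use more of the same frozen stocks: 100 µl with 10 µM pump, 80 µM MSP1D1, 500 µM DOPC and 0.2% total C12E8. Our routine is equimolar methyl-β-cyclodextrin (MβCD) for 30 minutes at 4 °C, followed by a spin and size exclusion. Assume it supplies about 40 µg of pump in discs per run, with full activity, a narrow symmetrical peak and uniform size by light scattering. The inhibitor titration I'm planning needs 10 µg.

A disc peak like yours arises as MβCD takes up the detergent, leaving scaffold and lipid to assemble around the pump. Size exclusion then separates the products by size, so the peak reflects both how much material assembled and how uniform it is. When MβCD removes C12E8 at cool temperatures, empty DOPC discs come out fewer and less uniform, despite the lipid being fluid. That is a reason to consider 30 °C when developing a preparation, or when yield or uniformity falls short.

Your routine, however, supplies four times what the titration needs, and the discs are active and uniform. A higher yield would change nothing about this experiment, so carry on in the cold.

1. Thaw the stocks as you normally do and keep your usual buffer.
2. Make up 100 µl containing 10 µM pump, 80 µM MSP1D1 and 500 µM DOPC. This gives 8 scaffolds and 50 added lipids per pump, which suits your detergent level.
3. Keep total C12E8 at 0.2%, counting the contributions from both protein and lipid stocks. Multiplying by 18.6 converts this to about 3.7 mM, or 0.37 µmol in the tube.
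4. With the mixture at 4 °C, add 3.7 µl of 100 mM MβCD and mix straight away. That supplies one mole per mole of detergent.
5. Leave it for your customary 30 minutes at 4 °C.
6. Centrifuge at 100,000 × g for 20 minutes at 4 °C and take the supernatant.
7. Run it over your size-exclusion column in detergent-free buffer at 4 °C, recording absorbance at 280 nm, and pool the same fractions as usual.

One run covers the experiment with plenty to spare. Take 10 µg from the pool and go straight on to the inhibitor titration.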